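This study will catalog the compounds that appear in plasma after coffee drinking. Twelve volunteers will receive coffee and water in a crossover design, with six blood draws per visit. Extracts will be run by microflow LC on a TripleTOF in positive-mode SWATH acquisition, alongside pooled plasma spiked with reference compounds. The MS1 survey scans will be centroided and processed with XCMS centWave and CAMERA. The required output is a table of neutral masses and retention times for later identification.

Peak picking will start with the prefilter disabled, and settings will be judged by whether reference compounds keep their adducts and fragments. The default, `c(3, 100)`, removes traces with fewer than three scans of at least 100. On this platform it can remove most companion ions yet leave most [M+H]+ peaks. The table would look complete, but CAMERA cannot derive a mass from one ion. A lower `snthresh` is no remedy, since it applies afterward.

1. We will select reference compounds across the retention and intensity ranges, including early eluters, and list their co-eluting companions from raw survey scans.
2. We will process the pool with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adapting peak width to the chromatography. We will budget for longer runs and a few times as many features.
3. We will vary the prefilter and `snthresh` and adopt the strictest combination that preserves the listed ions. Automatic tuning that omits the prefilter will not be used.
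4. We will form groups with `groupFWHM` and compare annotation with and without `groupCorr`. Because genuine adducts can be shifted or differently shaped, the cutoff will be lowered if known pairs separate.
5. We will count correct neutral masses and classify each failure as a companion undetected, grouped elsewhere or absent from the rules.
6. Unannotated features will remain tentative [M+H]+ candidates. We may also use findMAIN or mzAdan, which accept lone ions but give more candidates to verify.
7. We will overlay extracted ion chromatograms to expose mimics, such as creatinine posing as dehydrated creatine. Outlying mass errors will be examined, since [M+Ca-H]+ sits about 9 mDa below [M+K]+.

Support for this approach is limited and does not cover false discovery rates or quantitative precision. We will therefore also process the pool with the default and compare recovery before fixing the settings.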